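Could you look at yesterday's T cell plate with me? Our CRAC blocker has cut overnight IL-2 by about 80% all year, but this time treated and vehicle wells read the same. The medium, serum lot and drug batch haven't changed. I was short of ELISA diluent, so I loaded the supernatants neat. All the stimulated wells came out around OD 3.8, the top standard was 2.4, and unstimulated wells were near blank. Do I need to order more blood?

Probably not. At OD 3.8 against a top standard of 2.4, the ELISA is saturated, so even an 80% drop could be invisible. If you have leftover supernatant, just repeat the ELISA.

- Run vehicle and treated samples at your usual dilution, plus 1:10, 1:50 and 1:250, and use the readings within the curve.
- If diluent is still short, use your culture medium for both samples and standards.
- Keep supernatants at 4°C for a same-day or next-day run, or aliquot them at -80°C.

If you saved none, check the culture plate, since 20 µL per well is enough. Diluting the developed wells won't recover the result. Only order blood if nothing remains, or if the groups still match on scale, in which case repeat with freshly prepared drug and a cyclosporin A control.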